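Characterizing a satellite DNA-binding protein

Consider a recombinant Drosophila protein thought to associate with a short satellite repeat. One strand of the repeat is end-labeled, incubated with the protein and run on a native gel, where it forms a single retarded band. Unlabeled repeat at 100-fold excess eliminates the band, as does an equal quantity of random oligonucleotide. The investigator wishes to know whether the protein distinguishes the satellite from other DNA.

Such gels arise whenever a competitor captures most of the protein, whether through affinity or sheer abundance. When protein is limiting and probe is saturating, the fraction of signal left is approximately 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant (Kd) divided by the probe's. At x = 100, an equally good competitor leaves 1% and a tenfold weaker one leaves 9%. Both lanes can look blank.

Moreover, the gel compares only the DNAs supplied. The protein might bind the satellite's other strand far more tightly. Selectivity should therefore be judged from direct affinity measurements.

1. Assemble both individual strands, their duplex, and scrambled controls of the same length and composition. This choice matters most, because an omitted target cannot be detected.
2. Vary repeat number within a constant length until binding plateaus. A lone copy may give a false negative.
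3. Immobilize biotinylated DNAs for surface plasmon resonance at equal, low density, near 60 response units. Inject a blank and 50, 100, 200, 400 and 800 nM protein, allowing three minutes for association and ten for dissociation. Adjust the range to bracket each Kd.
4. Fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration, or take koff/kon if simple kinetics fit. Express preference as a ratio of Kd values, termed apparent because repeats offer several sites. Assign only a lower bound when binding is too weak to fit.
5. Confirm that any tag alone does not bind and that a binding-site mutant, if available, binds less. If the assays conflict, repeat the gel with the tightest binder, subsaturating protein and graded competitor.

Pending these measurements, the protein's preference is undetermined. How often gels conceal strong selectivity is unknown, and buffer or immobilization can also make assays disagree. The panel does not establish satellite binding in cells.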